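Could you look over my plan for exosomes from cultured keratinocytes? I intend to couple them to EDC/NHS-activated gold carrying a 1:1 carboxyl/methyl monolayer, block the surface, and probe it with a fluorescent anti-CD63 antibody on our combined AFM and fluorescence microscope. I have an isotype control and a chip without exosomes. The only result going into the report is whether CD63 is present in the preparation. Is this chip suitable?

Yes, it is. The surface would matter if you were reporting sizes, because some exosomes measure about half the diameter on this gold that they do on poly-L-lysine/glutaraldehyde mica, even when diameter is calculated from volume. You are asking only whether a marker is present. A specific signal establishes that, whatever the dimensions of the material that attached. Couple and block as planned, then stain and image all three chips with the same settings. Report CD63 as present if the signal clearly exceeds both controls.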